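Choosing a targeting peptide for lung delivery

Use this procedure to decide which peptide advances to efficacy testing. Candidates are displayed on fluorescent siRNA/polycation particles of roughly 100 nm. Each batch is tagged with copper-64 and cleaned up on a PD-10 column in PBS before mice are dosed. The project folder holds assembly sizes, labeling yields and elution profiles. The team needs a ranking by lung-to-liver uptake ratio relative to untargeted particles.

Ordinarily one would inject each pool and pick the highest ratio, but that could reward whichever candidate clumps most. Column exchange into PBS can produce micron-scale aggregates, which lung capillaries catch regardless of targeting.

1. Process every candidate with unlabeled copper salt first, sizing before the column, after it and after filtering. Peptides may change behavior, and particles nearing 200 nm cannot use this procedure.
2. Send every pool, including the control, through sterile 0.22 µm PVDF. This is the step that makes sizes comparable, usually at a cost of about one fifth of the material.
3. Accept only formulations whose practice filtrate has one population, polydispersity below about 0.3, and siRNA that stays bound on a gel until heparin is added. These checks show that intact complexes remain.
4. Determine each radioactive filtrate's activity and concentration, using matching particle standards, because losses can differ.
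5. Give equal doses using volume = dose per kilogram × body mass ÷ filtrate concentration, within permitted volumes, and then rank the ratios.

Less false lung signal is an expectation based on size and has not been demonstrated directly. Keep each candidate's size data beside its rank.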